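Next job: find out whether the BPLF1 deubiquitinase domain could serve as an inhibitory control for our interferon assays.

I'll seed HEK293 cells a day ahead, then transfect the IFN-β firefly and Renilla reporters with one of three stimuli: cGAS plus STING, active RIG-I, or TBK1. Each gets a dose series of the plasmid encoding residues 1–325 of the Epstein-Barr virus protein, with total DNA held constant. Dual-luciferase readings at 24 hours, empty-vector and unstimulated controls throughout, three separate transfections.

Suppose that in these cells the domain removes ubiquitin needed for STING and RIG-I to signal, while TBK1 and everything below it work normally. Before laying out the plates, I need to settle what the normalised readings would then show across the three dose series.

I need to place each stimulus relative to the block. cGAS signals through STING, and active RIG-I signals through MAVS, with both routes converging on TBK1. Does active RIG-I escape the need for ubiquitin? It bypasses RNA recognition, but its CARD domains still rely on K63-linked chains to activate MAVS efficiently, so it should remain sensitive. Overexpressed TBK1 activates itself by trans-autophosphorylation and needs neither upstream route.

I do wonder whether residues 1–325 could behave differently from the whole protein, since a free fragment may be more abundant or reach different substrates. That would matter if I were drawing conclusions about viral infection. Here the fragment itself is the intended reagent, and it contains the catalytic domain, so it only has to inhibit in my assay.

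Could it simply depress expression or harm the cells? To mislead me, that effect would have to survive Renilla normalisation and lower two series while sparing the third. With the same reporters and constant DNA throughout, that seems unlikely, and the TBK1 wells would expose a general effect.

I therefore expect the normalised cGAS–STING and RIG-I readings to fall with increasing dose towards the unstimulated baseline, though not necessarily equally or completely. The TBK1 readings should stay near their stimulated empty-vector value. I can lay out the plates as planned, and on this supposition the domain will serve as an inhibitory control for STING and RIG-I stimulation, but not for TBK1.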